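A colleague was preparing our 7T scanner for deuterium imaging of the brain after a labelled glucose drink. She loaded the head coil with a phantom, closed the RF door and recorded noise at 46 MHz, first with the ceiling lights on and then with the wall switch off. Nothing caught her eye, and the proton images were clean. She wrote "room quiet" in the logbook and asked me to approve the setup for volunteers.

Repeat the recording with the lighting isolated at its circuit breaker, which may be in the technical room. A wall switch can leave drivers energised, so both recordings could contain the same interference, and proton images cannot clear 46 MHz.

Have facilities confirm that she may switch the breaker and that safety systems stay available. Record all three states repeatedly, without transmitting, at fixed gain and bandwidth. Divide each channel's noise standard deviation by its breaker-off value. Unless the wall switch proves equally quiet, she should scan every volunteer with the breaker off.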